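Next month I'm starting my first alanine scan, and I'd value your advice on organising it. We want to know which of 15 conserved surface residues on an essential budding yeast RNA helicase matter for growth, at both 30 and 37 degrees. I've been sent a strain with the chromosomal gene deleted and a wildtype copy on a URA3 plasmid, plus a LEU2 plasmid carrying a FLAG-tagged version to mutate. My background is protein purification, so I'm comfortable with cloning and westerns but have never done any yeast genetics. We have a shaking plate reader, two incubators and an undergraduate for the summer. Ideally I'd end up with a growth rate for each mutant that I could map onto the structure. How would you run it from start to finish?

Run it as a plasmid shuffle. Make and fully sequence the 15 LEU2 mutants, then transform by lithium acetate, selecting without leucine. Include tagged wildtype and empty vector, and practise with those first: only wildtype should survive the shuffle.

Grow three transformants each with uracil, then spot tenfold dilutions on 1 g/L 5-FOA at 30°C to select cells that lost the URA3 plasmid. No growth after five days suggests lethality, but retry at 25°C. Confirm survivors need uracil and freeze them immediately, before suppressors accumulate.

Start YPD cultures at OD600 0.05, reading every 10 minutes for 24 to 48 hours at each temperature. Map exponential growth rates relative to same-plate wildtype, colouring lethals separately.

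Finally, blot for FLAG, testing lethals before shuffling, to distinguish lost function from lost protein.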